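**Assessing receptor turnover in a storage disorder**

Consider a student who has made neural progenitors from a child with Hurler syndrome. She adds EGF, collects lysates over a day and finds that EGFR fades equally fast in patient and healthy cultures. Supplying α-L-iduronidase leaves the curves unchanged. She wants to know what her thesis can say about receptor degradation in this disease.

She can claim only that these progenitors degrade EGFR. Storage defects can be cargo-selective and emerge with differentiation: neurons may clear EGFR yet retain the lipid-raft receptor CAR until enzyme is supplied. That pattern rests on limited MPS VII evidence and needs testing in Hurler cells.

She should compare healthy, patient and enzyme-treated patient neurons, stimulating separate wells with EGF or CAR's ligand, canine adenovirus type 2 fiber knob. Once controls show clear loss, she should blot and express receptor/actin as a percentage of baseline, judging defect and rescue separately for each receptor.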